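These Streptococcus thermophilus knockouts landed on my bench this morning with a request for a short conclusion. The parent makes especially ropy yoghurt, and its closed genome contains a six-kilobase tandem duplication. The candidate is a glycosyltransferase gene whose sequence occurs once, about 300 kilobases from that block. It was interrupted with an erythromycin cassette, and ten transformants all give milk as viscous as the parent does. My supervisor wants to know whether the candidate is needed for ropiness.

Most people would confirm the insertion and take the unchanged viscosity at face value, and so will I. The duplication would matter if my target lay inside it. Then the cassette would have two possible destinations, and all ten clones might have spared the copy responsible for the texture. This gene occurs once, far from the repeat, so a correct insertion leaves no second copy working.

I will purify a few transformants, from separate transformations where possible. Next I will amplify across the locus with primers outside the homology arms, expecting the larger product and no parental band. Sequencing the boundaries will show whether the cassette interrupts the reading frame where it should abolish function.

After that, I will ferment replicate milk cultures alongside the parent and measure viscosity at matched pH and temperature, since both affect texture. If the values still agree, my note will say that this gene is unnecessary for ropiness under our conditions, though an effect below the assay's resolution remains possible. Then we can choose another candidate.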